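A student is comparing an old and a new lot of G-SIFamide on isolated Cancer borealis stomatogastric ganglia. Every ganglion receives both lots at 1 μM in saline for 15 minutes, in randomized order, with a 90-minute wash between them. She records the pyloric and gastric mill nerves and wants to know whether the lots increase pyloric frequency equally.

**1. When does an earlier G-SIFamide application invalidate a later one?**

The trouble follows 1 μM peptide in hemolymph or 10 μM in saline. Either can suppress subsequent gastric mill activation for hours, while continued pyloric responses give a false impression of recovery. Gastric mill comparisons under those conditions need a single exposure per ganglion and separate treatment groups.

**2. Does this student need separate ganglia for each lot?**

No, she does not. She applies 1 μM in saline, which causes no detectable desensitization. Her outcome is also pyloric acceleration, which persists even after the stronger treatments. Testing both lots on each ganglion is appropriate and removes much of the variation between animals.

**3. How should she analyze the recordings?**

She should make the usual check that frequency returned to baseline during the wash, then subtract the preceding baseline from the frequency in each application. For every ganglion, she takes the new lot's increase minus the old lot's. She reports the mean paired difference with its confidence interval and accepts the lots as interchangeable if that interval falls within a tolerance chosen beforehand.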